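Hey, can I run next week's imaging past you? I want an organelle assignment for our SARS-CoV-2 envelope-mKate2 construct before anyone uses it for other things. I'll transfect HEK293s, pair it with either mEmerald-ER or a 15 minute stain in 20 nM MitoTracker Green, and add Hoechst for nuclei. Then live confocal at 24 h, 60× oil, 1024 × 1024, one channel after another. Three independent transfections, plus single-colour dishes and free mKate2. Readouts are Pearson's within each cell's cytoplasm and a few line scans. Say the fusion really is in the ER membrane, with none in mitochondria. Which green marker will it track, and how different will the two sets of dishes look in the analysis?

My first thought is whether the microscope can separate these organelles. I'd expect roughly 250 nm lateral and 700 nm axial resolution, against contact gaps of tens of nanometres, so touching ER and mitochondria will merge. But contacts involve only a small share of the ER, which also spreads through micrometres of mitochondria-free cytoplasm and around the nucleus. Blur would have to erase that larger pattern to confuse the assignment. Even in compact HEK293s, it should only lift the mitochondrial correlation modestly.

I also wonder about movement between channels. At roughly a second or two per frame, some tubules will shift by a few hundred nanometres, but sheets and the nuclear envelope will barely move. That trims the ER correlation without reversing the ranking, and switching channels line by line would reduce it.

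So I expect the fusion to track mEmerald-ER, and the two sets to look clearly different. My rough estimates for cytoplasmic Pearson's are 0.7 to 0.9 with the ER marker and 0.1 to 0.4 with MitoTracker. Line scans should show matching ER peaks, including the nuclear rim, and mostly offset mitochondrial peaks with occasional coincidences. Your plan should support an ER assignment for this construct.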